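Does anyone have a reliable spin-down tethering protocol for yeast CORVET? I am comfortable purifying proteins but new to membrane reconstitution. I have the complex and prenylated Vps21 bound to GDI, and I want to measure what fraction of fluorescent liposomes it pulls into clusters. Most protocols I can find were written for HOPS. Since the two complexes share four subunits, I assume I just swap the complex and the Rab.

You need to swap the liposomes too. Above all, **use about 10 mol% PI3P and keep the entire dilinoleoyl vacuole-mimic background**. HOPS recipes already list PI3P, which makes it easy to assume that requirement is covered, but their amount is around five- to tenfold too low for efficient CORVET tethering.

In this formulation, the additional PI3P displaces PC.

| Component | mol% |
|---|---|
| Long-chain PI3P | 10 |
| Dilinoleoyl PC | 37.6 |
| Dilinoleoyl PE | 18 |
| Dilinoleoyl PS | 4.4 |
| Dilinoleoyl PA | 2 |
| Soy PI | 18 |
| Ergosterol | 8 |
| Diacylglycerol | 1 |
| Fluorescent PE | 1 |

It is a long shopping list, but putting the same PI3P into just dilinoleoyl PC and PE will not do. Something else in the mixture matters, and it is not known what. Palmitoyl-oleoyl substitutes also fail, possibly because CORVET needs loosely packed lipids.

1. Prepare liposomes by extrusion to 100 nm.
2. Supply one Vps21–GDI for every 1,000 lipids, together with 20 mM EDTA and 1 mM GTP. Warm to 30 °C for 30 minutes, and finish loading with 25 mM magnesium chloride.
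3. Set up 100 nM CORVET with 0.17 mM lipid, plus one control with buffer instead of complex and another without Rab. Leave them for 10 minutes at 27 °C.
4. Measure the starting fluorescence, F0. Pellet the clusters at 2,500 × g for 5 minutes and measure the supernatant, F.
5. Compare 1 − F/F0 between your sample and the controls.

Should little pellet, suspect the membrane composition first. A HOPS/Ypt7 control is useful for checking your handling, but it can work on lipids that CORVET cannot use.

There is not much evidence behind the precise percentage, and different vesicle sizes or protein levels may change it. To check in your own hands, vary PI3P up to 10 mol% or beyond, using PC = 47.6 − PI3P.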